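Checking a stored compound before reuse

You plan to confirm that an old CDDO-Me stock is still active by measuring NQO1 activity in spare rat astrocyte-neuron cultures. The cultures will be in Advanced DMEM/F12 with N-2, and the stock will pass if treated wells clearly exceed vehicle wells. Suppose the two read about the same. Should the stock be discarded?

Calling the stock degraded could mean throwing away good compound. This kind of medium can raise basal NQO1, as it does in primary human astrocytes, and active Keap1-directed compounds can give almost no induction in co-cultures fed with it. That makes the medium worth checking in your rat cells.

Pre-incubate astrocytes alone for 24 hours in maintenance medium, the co-culture medium, or Neurobasal plus 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Apply the stock at 10 nM, against 0.1% DMSO, for 30 hours. Read dicoumarol-subtracted activity from 1 and 2 µg protein, and inspect the unnormalized vehicle values too.

- If every medium fails, compare fresh compound and review the assay and replication.
- If only the smaller load shows induction, dilute the lysate.
- If only the co-culture medium gives high, flat readings, try Neurobasal/B-27 before altering supplements, and confirm differentiation and induction in the mixed cultures.
- If astrocytes alone respond in the co-culture medium, look into the neurons' role.

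Clear induction in any medium shows that the stock has activity, so keep it.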